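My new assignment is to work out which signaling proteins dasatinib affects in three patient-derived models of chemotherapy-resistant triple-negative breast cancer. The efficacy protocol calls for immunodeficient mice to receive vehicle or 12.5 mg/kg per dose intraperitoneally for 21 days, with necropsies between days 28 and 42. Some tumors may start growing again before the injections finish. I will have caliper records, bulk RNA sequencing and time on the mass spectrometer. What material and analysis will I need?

My first instinct is to request fresh mice, since the half-life is short and these necropsies fall one to three weeks after the final dose. That would waste good tissue. Over that interval, on this regimen, these models retain lower phosphorylation of Src family kinases, their substrates, DDR1 and ephrin receptors. So my most important job is to claim the necropsy tumors, including the vehicle ones.

I want the regrowing tumors too. They show the decrease as well, which means I must not present it as evidence of growth control. The RNA data cannot do this job for me, because late expression responses vary by model, with no responsive gene common to all.

1. I will have four tumors per arm per model flash-frozen, noting each one's size and days off treatment, and saving a slice for histology.
2. I will digest the protein, label the peptides with isobaric tags, and pool each model's treated and vehicle samples.
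3. I will enrich with phosphotyrosine antibodies and then metal affinity, keeping the immunoprecipitation supernatant.
4. After running both fractions, I will divide each channel's site intensities by that channel's supernatant median to correct for loading.
5. Within each model, I will calculate log2(intensity / mean vehicle intensity) for every site, test treated against vehicle, and apply Benjamini–Hochberg correction.
6. I will look for Src family kinases, their substrates and other dasatinib targets falling together, then run kinase enrichment on the decreased phosphoproteins to see whether the pattern matches the drug.

Why the reduction lingers is unsettled, so I will account for tumor size, protein abundance and cell composition before describing it as ongoing inhibition. Saying that it outlasts the drug would also take a measurement of dasatinib in the tumors.

I will add flash-freezing to the necropsy sheet today and profile those tumors before requesting any more mice.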